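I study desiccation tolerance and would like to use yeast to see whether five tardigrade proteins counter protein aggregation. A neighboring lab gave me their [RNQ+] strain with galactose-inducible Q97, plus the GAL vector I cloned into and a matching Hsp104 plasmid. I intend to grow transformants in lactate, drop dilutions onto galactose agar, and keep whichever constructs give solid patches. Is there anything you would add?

Add a parallel culture of each transformant grown overnight in selective 2% galactose, and apply your solid-patch criterion to those cells after matching densities. Without that step, your proteins must race Q97 aggregation, and even Hsp104 may produce mere dots. Keep the direct plates and count their dots, because colonies recurring with one construct but not empty vector can indicate real suppression, perhaps by slow depletion of Rnq1 seeds. Whether your proteins behave this way is unknown. First verify that preinduction gives even Hsp104 growth while empty vector still fails.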